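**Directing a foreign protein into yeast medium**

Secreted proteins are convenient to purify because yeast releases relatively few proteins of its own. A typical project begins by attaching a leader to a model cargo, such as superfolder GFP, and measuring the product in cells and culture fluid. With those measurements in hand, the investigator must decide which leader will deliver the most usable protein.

The decision depends on both cargo and host, and individually useful elements need not work better together.

For superfolder GFP in wild-type Saccharomyces cerevisiae, use a cleavable Ost1 signal peptide alone. The α-factor pro region matters chiefly when this protein must enter the endoplasmic reticulum after translation, whereas Ost1 brings it in during translation. Appending the pro region to Ost1 quickens transport to the Golgi but reduces final yield. Vps10 can divert over half of the direct fusion's secretable product to the vacuole, and it takes still more of the hybrid's.

In Pichia pastoris, this GFP largely avoids the vacuole, and the hybrid is a good choice.

For other cargoes, fluorescent proteins included, construct three single-copy strains bearing Ost1 alone, the hybrid and the entire α-factor leader. Measure intracellular and secreted protein by immunoblot, and establish correct cleavage by size or mass spectrometry. The mechanism rests on one reporter and results elsewhere are mixed, so confirm even the GFP recommendations in your own system.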